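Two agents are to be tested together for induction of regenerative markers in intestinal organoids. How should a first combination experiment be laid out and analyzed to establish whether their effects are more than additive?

Run a small dose matrix, with each agent at zero and three concentrations, giving 16 conditions that include vehicle and both single-agent series. Titrate each alone first and choose doses giving roughly 10, 25 and 50 percent of its maximal response, because saturation hides cooperation. If one is inactive alone, use a tenfold series of nontoxic doses.

Seed from one pooled suspension, randomize positions, equalize solvent and treat at a fixed time after splitting. In mouse small intestinal organoids I'd start on day 1, since their spontaneous YAP activity fades after roughly three days and an agent that only sustains it may be missed later. Use duplicate wells on at least four independent passages, with a high-dose positive control to show the assay has headroom. Harvest at 24 hours for qPCR of markers such as Clu, Ly6a and Anxa1 in mouse, and check viability, since injury also induces them.

Choose the primary marker, dose pair and definition of additivity beforehand. For each passage, calculate combination minus A minus B plus vehicle using linear expression values, then report the mean and 95 percent confidence interval. An interval above zero supports a more than additive effect. Beware that an ANOVA interaction on ΔCt tests departure from multiplication: threefold and fourfold inductions predict sixfold if additive, but twelvefold if multiplicative.

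A steep dose response can mimic synergy, so if both agents are active, follow up with fuller curves and a Loewe analysis. If material is tight, start with just four conditions at one submaximal dose pair.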